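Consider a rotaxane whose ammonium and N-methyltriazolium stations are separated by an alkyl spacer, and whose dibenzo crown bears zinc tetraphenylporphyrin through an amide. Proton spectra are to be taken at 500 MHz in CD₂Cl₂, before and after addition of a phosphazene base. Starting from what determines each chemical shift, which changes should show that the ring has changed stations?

Shifts reflect charge, hydrogen bonding and nearby aromatic rings. Deprotonation removes the ammonium's charge and releases the crown, moving the flanking CH₂ groups about 1.2 ppm upfield. Hydrogen bonding at the triazolium moves its C–H about 1.5 ppm downfield and its adjacent CH₂ about 0.7 ppm downfield. Ring position follows by inference, without independent confirmation.

The N-methyl is sensitive to its aromatic surroundings. Plain crowns move it upfield, but this one moves it roughly half a ppm downfield, possibly because shuttling breaks a shielding porphyrin contact. Therefore expect a downfield methyl, and locate the ring from the other three signals.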